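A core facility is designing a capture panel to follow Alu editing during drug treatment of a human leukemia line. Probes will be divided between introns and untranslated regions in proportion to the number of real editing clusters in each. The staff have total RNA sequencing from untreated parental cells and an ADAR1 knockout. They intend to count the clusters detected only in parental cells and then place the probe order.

1. How could the panel become skewed?

Introns could get too few probes. ADAR2 can sustain almost half of clustered Alu editing, predominantly intronic, so many real clusters remain detectable without ADAR1.

2. Which clusters should count?

Count well-covered clusters whose G/(A+G) drops at least 85% in an ADAR1/ADAR2 double knockout. Unchanged clusters are false, and intermediate ones are uncertain. The single knockout measures only reliance on ADAR1.

3. Will every line behave this way?

Not necessarily, since findings conflict across laboratories. Staff should measure the signal gap between the two knockouts before ordering.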